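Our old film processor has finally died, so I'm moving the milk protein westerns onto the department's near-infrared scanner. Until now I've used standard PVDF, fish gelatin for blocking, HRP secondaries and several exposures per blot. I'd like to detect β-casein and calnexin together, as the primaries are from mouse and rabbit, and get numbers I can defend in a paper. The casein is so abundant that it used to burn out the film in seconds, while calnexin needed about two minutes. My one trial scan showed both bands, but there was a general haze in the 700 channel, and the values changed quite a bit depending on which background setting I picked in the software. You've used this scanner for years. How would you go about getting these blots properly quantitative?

I'd switch to low-fluorescence PVDF first, since standard PVDF is the likeliest source of the 700 haze. Scan an unused piece to check. Nitrocellulose is a good alternative. Fish gelatin is fine, but block without Tween, label in pencil and trim off the blue dye front, which fluoresces.

Put calnexin in the cleaner 800 channel and casein in 700. Start with cross-adsorbed secondaries at 1:15,000 in 0.1% Tween, adding 0.01% SDS at that step for PVDF. Rinse without detergent before scanning, and run each primary alone once to check for crosstalk.

Next, blot a twofold dilution series of pooled sample, from about 20 µg down to 20 ng, and find a load where both signals are proportional to input. Casein can saturate the membrane without saturating the detector, so lowering the scan intensity won't necessarily help. If the ranges don't overlap, use separate loads.

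For background, use the local median from above and below equal-sized boxes, and keep that rule throughout. The choice should matter much less once the haze is gone.

Normalise to a total protein stain imaged before blocking, or to calnexin if you want casein relative to ER content. Include the pooled sample on every blot, quantify the original unsaturated scans from independent biological replicates, and keep the dilution curve for the supplement.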